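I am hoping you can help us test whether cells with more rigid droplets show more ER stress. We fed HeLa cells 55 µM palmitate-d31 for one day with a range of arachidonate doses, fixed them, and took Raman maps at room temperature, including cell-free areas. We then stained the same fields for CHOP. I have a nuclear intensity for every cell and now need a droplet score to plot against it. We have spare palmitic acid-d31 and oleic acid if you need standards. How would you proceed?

Your correlation depends on scoring the most ordered droplets properly, so buy two phospholipids, DPPC-d62 and unlabeled DOPC. Palmitate loading can give a narrow, low-wavenumber C–D band that blends of your spare acids fail to reproduce. Incomplete mixing is the likely reason, and keeping to liquid blends leaves you without an ordered reference. The phospholipids span nearly everything you should see, even though droplets are mainly neutral lipid.

1. Combine them in chloroform at x = DOPC/DPPC-d62 from 0 to 8 in increments of 0.5. Dry spots on calcium fluoride and record about ten positions each at room temperature.

2. Check that positions agree, then overlay droplets from your zero and highest arachidonate doses. The former should resemble nearly pure DPPC-d62, while the latter may reach x of about 5–8. Support for these standards rests mainly on overlays, so set tolerances from your own replicates.

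3. Trim the references to 2000–2300 cm⁻¹, remove the slope, and normalize. At each wavenumber, regress intensity on x with piecewise cubic Hermite polynomials, using knots at 0, 2, 4, 6 and 8, to obtain y(x).

4. Mask weak pixels and fit the rest by least squares to αy(x) + βb + γν + δ, where b is your cell-free spectrum and ν is wavenumber. Keep α and β nonnegative.

5. Examine residuals, particularly at x = 0. Droplets peaking below pure DPPC-d62 are probably more ordered than the fit says. Label them out of range, but retain them as tied at the ordered end.

6. If you want a conformational scale, simulate matching bilayers and fit their gauche/trans ratio to p + rxⁿ/(q + xⁿ). It climbs from about 0.15 and levels off near 0.4, so differences at high x mean little.

7. Take each cell's median droplet x and compare it with CHOP by rank correlation, within doses as well as overall. Describe the score as chain order, since it measures neither viscosity nor composition.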